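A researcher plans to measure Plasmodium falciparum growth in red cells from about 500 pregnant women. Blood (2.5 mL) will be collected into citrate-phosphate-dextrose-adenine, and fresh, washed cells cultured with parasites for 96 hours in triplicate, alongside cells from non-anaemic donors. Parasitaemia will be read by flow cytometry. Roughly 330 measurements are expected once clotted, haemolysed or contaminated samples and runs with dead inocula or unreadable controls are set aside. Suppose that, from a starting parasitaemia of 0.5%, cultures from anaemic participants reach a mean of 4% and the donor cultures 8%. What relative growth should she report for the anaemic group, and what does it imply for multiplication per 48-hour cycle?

Your donor cultures rise 16-fold and the anaemic group's rise 8-fold. Over two cycles, the square roots give 4.0-fold and about 2.8-fold per cycle.

If that comparison proved wrong despite healthy controls, I would look first at the excluded samples, since donor wells cannot reveal who went missing. About a third are lost, and fragile cells from very anaemic women might haemolyse more often. However, dead inocula and unreadable controls remove whole runs regardless of haemoglobin, while clotting and contamination mostly reflect handling. If a third of the anaemic samples were missing, they would need to average about 16% parasitaemia, twice the donor value, to erase the difference. That is implausible, and preferentially losing the most anaemic would more likely understate the deficit slightly. Comparing haemoglobin in included and excluded women is enough to check for that imbalance.

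She should report relative growth of 50% of the donor control over 96 hours. This implies about 2.8-fold versus 4-fold multiplication per 48-hour cycle, so the anaemic group's cultures multiply at about 71% of the control rate, a reduction of roughly 29% per cycle averaged over the two cycles.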